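Detection depends on some local feature, and not every form of a target offers it. I have been reading about bridges between germ cells in fetal mouse ovaries. Their usual marker, TEX14, arrives after they form, so young bridges escape the count, and connectivity seems to rise with age.

Then there are R-loops, stretches where RNA has displaced a DNA strand, measured by what RNase H removes. Some containing a quadruplex fold survive brief digestion, probably because the fold is very stable. In both examples, the count depends on the mixture of forms as well as on the amount.

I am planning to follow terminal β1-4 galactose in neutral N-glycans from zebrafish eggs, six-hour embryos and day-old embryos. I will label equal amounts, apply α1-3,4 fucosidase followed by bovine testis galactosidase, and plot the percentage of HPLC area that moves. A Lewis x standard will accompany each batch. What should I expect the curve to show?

I too am comparing possibly different mixtures through one selective reagent, so a change of form could pass for gain or loss. My galactosidase corresponds to RNase H, and my stages to the ovary ages. I expect the curve to read low wherever resistant forms occur. If they dwindle during development, it could rise with no real gain, although I cannot predict that trend.

The resistant form in zebrafish is an outer β1-4 galactose on the galactose of Lewis x. It also protects the antenna's fucose, so my pretreatment will not help, and my standard will not expose the failure. Fully capped glycans will sit still despite ending in the very sugar I am counting. I will obtain LC-MS compositions at every stage and fragment peaks with more hexoses than three core mannoses plus one galactose per antenna. I will plot confirmed and unresolved areas separately, moving suspected caps into the confirmed total only with evidence of their linkage.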